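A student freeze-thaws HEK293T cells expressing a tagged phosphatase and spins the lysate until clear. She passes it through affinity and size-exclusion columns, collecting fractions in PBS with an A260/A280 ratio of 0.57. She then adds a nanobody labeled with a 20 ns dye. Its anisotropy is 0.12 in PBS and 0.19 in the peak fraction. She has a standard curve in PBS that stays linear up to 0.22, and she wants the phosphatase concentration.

Use the PBS standard curve directly, with the ordinary buffer blank.

**1. When would a raised reading need another explanation?**
In crude freeze-thaw supernatant, DNA and RNA survive spinning and can slow the probe, imitating binding. Such samples need nuclease digestion first.

**2. Does that apply to her fraction?**
No. It has been purified, and its absorbance ratio is typical of protein essentially free of nucleic acid. Digestion would add nothing useful.

**3. How should she finish?**
She should interpolate 0.19 on the curve and multiply by any dilution factor.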